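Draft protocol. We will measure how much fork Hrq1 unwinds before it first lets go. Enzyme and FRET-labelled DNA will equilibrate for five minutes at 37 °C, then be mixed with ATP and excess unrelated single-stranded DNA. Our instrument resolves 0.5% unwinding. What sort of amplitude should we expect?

Comments. A faint signal might be lost in noise, but this resolution is enough to see a few percent.

The enzyme meets one substrate well before the other, a choice that can affect yield. When Hrq1 is allowed repeated attempts, loading it on DNA first can halve the plateau relative to ATP first, for unknown reasons. That misleads when overall unwinding capacity is the goal. Here the goal is a single binding event, which requires preloaded enzyme; unbound enzyme meeting fork and competitor together would mostly be captured. Keep the drafted order, and expect only a few percent if the 3′ tail is about 25 nucleotides, where Hrq1 mostly relies on rebinding; tails of about 45 or more can preload several molecules and give higher yields.

1. Preform the complexes, for final concentrations of 100 nM enzyme and 2 nM fork.
2. Deliver ATP and the single-stranded trap together.
3. Report the amplitude as a single-turnover yield.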